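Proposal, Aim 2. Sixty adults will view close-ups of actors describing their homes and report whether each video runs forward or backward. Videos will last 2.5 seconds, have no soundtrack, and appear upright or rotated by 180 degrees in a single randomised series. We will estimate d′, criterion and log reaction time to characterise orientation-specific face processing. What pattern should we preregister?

Review. Reversed speech sounds would ordinarily give the answer away, but your videos are silent.

My reservation is that the single series lets a striking departure from normality vary from moment to moment, while participants are asked about a subtler one. The striking property probably becomes attached to the response options, and repeated changes probably carry a cost of their own.

Rotation is the striking property here, and "forward" is the answer that goes with looking normal. As written, expect a criterion roughly 0.3 standard deviations more favourable to "forward" for upright faces, and inverted responses several percent slower. The bias tends to lie with upright faces, leaving inverted ones near neutral, although my argument alone wouldn't predict that. Your aim would treat both differences as face processing.

Since interleaving can generate them, please present each orientation in its own block, with thirty adults starting upright and thirty inverted. Use identical videos in both, and randomise equal numbers of forward and backward trials within each. Preregister an upright d′ advantage of about half a unit, with little or no orientation difference in criterion or speed. Don't promise exactly zero, because the evidence is thin. An overall "forward" preference may also remain, so test each criterion against zero as well as against the other.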